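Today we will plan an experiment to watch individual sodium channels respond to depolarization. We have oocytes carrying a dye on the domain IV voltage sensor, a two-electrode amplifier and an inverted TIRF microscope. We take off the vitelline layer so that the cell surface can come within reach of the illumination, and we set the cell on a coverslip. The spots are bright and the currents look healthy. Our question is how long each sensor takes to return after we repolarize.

An electrophysiologist would notice at once that every visible channel sits in membrane pressed against glass. Current must reach it sideways through a few nanometres of saline. Across a broad contact, charging can take ten milliseconds or more while your amplifier reports a fast step, and your sensors will seem to linger.

You might suggest albumin to stop the sticking. But resistance depends on the height of the gap, and albumin adds very little height. You need a wet, conducting polymer layer that supports the membrane within the hundred or so nanometres that TIRF illuminates.

Use polyethylenimine of molecular weight around 750,000. Yes, it is a polycation, like the coatings we use to stick cells down, yet it serves as a cushion. Cover scrupulously clean glass with about 8.6 mg/mL in saline for half an hour, rinse well with saline and keep it submerged.

Then measure the underside's response with the voltage dye di-8-ANEPPS. You want charging several times faster than the sensor's return. Submillisecond control has not been established, so take your fastest transitions to a cut-open rig.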